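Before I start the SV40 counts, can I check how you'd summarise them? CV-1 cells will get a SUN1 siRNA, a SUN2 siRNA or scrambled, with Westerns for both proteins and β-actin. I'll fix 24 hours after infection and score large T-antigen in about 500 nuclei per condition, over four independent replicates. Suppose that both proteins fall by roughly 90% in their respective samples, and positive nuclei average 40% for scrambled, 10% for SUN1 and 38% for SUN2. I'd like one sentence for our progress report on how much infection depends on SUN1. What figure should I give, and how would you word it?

Large T-antigen staining reports that a viral genome has reached the nucleus and been expressed by 24 hours. A fall from 40% to 10% leaves one quarter of the control value, which is a 75% relative reduction, or 30 percentage points. The SUN2 value is 95% of control. Because a nucleus scores only once however many particles infect it, the count could understate the effect, but a rough Poisson correction gives 0.51 versus 0.11 infectious events per cell. That is a reduction of about 79%, too similar to change the message.

The more important question is what would be seen if SUN1 were irrelevant. An siRNA can repress other transcripts through partial matches, and losing something needed for viral trafficking or early expression would also reduce staining. The scrambled and SUN2 samples argue against a general effect of transfection or of engaging the silencing machinery, but neither shares the SUN1 sequence, and the Western shows only that the intended target fell. To explain the whole result, unintended silencing would have to cut infection fourfold. That can happen, although such repression is usually modest, whereas SUN1 is 90% depleted and sits in the nuclear envelope that the virus must cross. Loss of SUN1 is therefore the likelier explanation, provided that the cells remain healthy and similarly dense, but the sentence should say that one siRNA was used.

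The figure to give is about 75%, calculated against scrambled within each replicate and reported with its spread. A suitable sentence is: “In CV-1 cells, a single siRNA that depleted SUN1 by about 90% reduced SV40 infection by about 75% (from 40% to 10% T-antigen-positive nuclei at 24 hours; four independent experiments), whereas comparable SUN2 depletion had little effect (38%).” A second SUN1 siRNA or rescue with siRNA-resistant SUN1 would justify the stronger statement that efficient infection requires SUN1.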